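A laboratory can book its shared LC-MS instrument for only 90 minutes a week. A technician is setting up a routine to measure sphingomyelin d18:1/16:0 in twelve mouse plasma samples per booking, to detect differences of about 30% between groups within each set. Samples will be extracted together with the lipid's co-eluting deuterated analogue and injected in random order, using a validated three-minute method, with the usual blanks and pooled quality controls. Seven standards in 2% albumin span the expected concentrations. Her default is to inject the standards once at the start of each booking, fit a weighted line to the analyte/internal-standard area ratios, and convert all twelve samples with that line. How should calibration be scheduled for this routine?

I have 90 minutes at three minutes per injection, so there are at most thirty slots. Seven standards and twelve samples take nineteen. Allowing five or six for blanks and pooled controls brings the run to about 75 minutes. A second curve would add 21 minutes and overrun, so I'd need a real weakness in the first to justify rearranging things.

The lipid can first be lost during extraction, to the protein pellet or tube walls. Its deuterated analogue is extracted with it, so those losses should largely cancel in the ratio. Evaporation in the autosampler concentrates both equally. On the column, some could carry into the next injection, but the blanks would reveal that.

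At the source, plasma will probably suppress ionization differently from 2% albumin. Because the analogue co-elutes, it experiences the same suppression. Interference from neighbouring lipids and detector nonlinearity belong to the method's validation, and the standards span the expected concentrations. Repeating the curve would fix neither anyway.

Could the response drift after the standards have run? The samples take only 36 minutes, plus interspersed controls, and any general change in sensitivity affects both compounds. To mimic a 30% difference, their ratio would have to shift substantially and in step with group membership. Random order guards against that alignment, and the pooled controls would show a shift that large.

Finally, the ratio becomes a concentration. All twelve samples share one line, so a slope error scales them together and cancels from a percentage comparison. An intercept error matters mainly near the bottom of the range, where weighting constrains the fit. Changes between weeks don't enter comparisons made within a set, and each booking gets a fresh curve.

I find nothing here that more frequent calibration would usefully correct. She should keep her default: inject the seven standards once at the start of each booking and convert all twelve samples with that weighted line.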